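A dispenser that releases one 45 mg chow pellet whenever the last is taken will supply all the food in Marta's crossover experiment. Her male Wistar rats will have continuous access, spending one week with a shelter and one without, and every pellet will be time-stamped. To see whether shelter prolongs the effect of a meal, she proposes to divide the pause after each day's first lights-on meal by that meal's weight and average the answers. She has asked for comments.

Marta should replace that ratio with gut fullness, which predicts daytime pauses better in male Wistar rats eating chow freely. Her division mispredicts pauses across a wide span of meal sizes.

Convert pellet counts to grams per bout. From zero after a long pause, carry fullness forward: new = max(0, √old − 0.00055 × gap/2)² + bout grams, with gap in seconds since eating ended. For each housing condition, regress daytime pauses on meal-end fullness, including an intercept. She should expect considerable scatter and compare the two fitted pauses at equal fullness within the range both weeks cover.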